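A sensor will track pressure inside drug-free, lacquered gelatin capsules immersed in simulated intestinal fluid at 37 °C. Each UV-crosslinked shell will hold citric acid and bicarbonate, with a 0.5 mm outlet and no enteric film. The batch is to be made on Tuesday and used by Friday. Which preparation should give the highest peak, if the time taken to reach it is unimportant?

A trace ends when the rising pressure meets what the outlet can bear. Approximate the rise as P = rt, with rate r and elapsed time t. If the outlet had a fixed strength S, bursting would occur at t = S/r, and lowering r would change only the wait. On that reasoning, drying the acid for storage looks harmless.

In fact, pre-drying lowers the rate, postpones the burst and removes more than half the peak. A fixed strength therefore cannot describe these capsules. If S declines with time spent wet, a slower rise meets it at a lower value. This is the probable account, but stretching under continued load predicts the same pattern, and the traces cannot separate the two.

Nor does every delay imply a weaker burst. Capsules with undried acid, packed in dry air, open later after three days yet retain similar pressure.

That is the outcome wanted here. Leave the monohydrate undried, carry out assembly and foil sealing at 15–19% relative humidity, and store at room temperature, omitting desiccant to avoid brittle gelatin.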